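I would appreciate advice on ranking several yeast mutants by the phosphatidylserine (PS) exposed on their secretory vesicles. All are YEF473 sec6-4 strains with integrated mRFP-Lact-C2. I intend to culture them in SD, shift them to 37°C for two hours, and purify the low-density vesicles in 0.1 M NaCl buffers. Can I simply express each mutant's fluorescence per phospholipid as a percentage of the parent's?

The SD medium is what catches my eye. After growth in it, even vesicles devoid of PS score around two-thirds of the parental value, so a mutant you rank as mildly affected might have no exposed PS left.

Use YPDA if you can, since the background there is only a quarter to a fifth as high. Confirm first that each mutant survives the two-hour shift in it. Add a sec6-4 cho1Δ strain, which cannot synthesize PS, to every experiment and every medium. Supply 1 mM ethanolamine where growth requires it, and supplement the other strains identically. That one extra preparation shows where the bottom of your scale lies, and the parent should stand well above it across replicates.

Why would vesicles without PS be so bright? The cause isn't known. Growth in SD might load them with other material that binds the probe. Alternatively, the signal might be a quirk of cho1Δ cells, arising from altered lipids or extra free probe.

Either way, do the ranking in YPDA if survival permits, with the cho1Δ value shown beside the mutants.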